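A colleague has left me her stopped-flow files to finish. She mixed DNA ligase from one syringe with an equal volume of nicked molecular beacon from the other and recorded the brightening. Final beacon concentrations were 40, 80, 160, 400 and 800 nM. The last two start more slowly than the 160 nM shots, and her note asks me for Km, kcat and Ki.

Before I fit a Ki, I need to know whether sealing actually slowed. A beacon at high concentration can be late to light up, and fast mixing doesn't guarantee prompt reporting. Forcing a plain hyperbola through everything is no safer, since it would probably understate both constants.

I'll overlay the traces and look for a lag in the upper two. About 300 nM is a plausible boundary, but it is known for just one beacon and enzyme, so a shot there will help place ours.

The main job is collecting more low points. I want about eight between 10 and 225 nM after mixing, even if the curve never flattens. I'll convert their slopes using the sealed-minus-nicked calibration slope, fit Michaelis–Menten, and label Vmax/[E] as an extrapolated kcat. A Km close to the boundary would send me to gel time courses.

To settle the Ki request, I'll run short, matched reactions with end-labelled DNA lacking the quencher through 800 nM, then resolve them on a denaturing gel. If fraction joined times concentration drops, inhibition deserves a model. If it holds up, I'll exclude her upper shots and explain that the readout was responsible.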